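A hasty reader, seeing fewer gut organoids grow in low-dose interferon gamma, would call the dose toxic. Yet these miniature mouse tissues are propagated by breaking them up, and they tolerate the same dose if first given 90 minutes to recover. Fresh injury alters their response, by an unknown mechanism.

Likewise, when DNA is delivered in lipid particles, a sensitive cell line may seem poor at expressing it. The delivery itself sets off a suicide programme, and blocking the enzymes responsible leaves many more living, expressing cells. In both cases, a reaction to handling looks like a trait.

Exercise

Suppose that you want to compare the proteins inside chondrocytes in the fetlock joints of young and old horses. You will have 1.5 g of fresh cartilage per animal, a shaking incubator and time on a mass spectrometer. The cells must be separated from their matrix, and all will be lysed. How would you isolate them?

Solution

Here too, cells face rough treatment while still able to respond. Digesting the matrix corresponds to fragmentation or DNA delivery, and the protein profile to the apparent trait. Human chondrocytes greatly increase stress proteins such as HMOX1 during digestion, so suspect that both groups of horses would look falsely stressed, perhaps unequally.

Neither earlier remedy carries over. Resting cells cannot return them to the joint, and blocking translation leaves signalling and degradation running. Since survival is unnecessary, fix the cartilage first, in 0.1% paraformaldehyde for 2 hours at 4°C. Wash, then digest at 37°C in 0.1% pronase for an hour and 0.1% collagenase overnight. Human cartilage treated this way still releases its cells and yields about 7,000 quantifiable proteins. For horses, split pilot samples and fix half before digestion and half afterwards. Those fixed first should give adequate cells and much less HMOX1.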